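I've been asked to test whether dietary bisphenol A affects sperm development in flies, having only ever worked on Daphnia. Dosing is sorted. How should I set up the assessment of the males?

I'd pair a fertility assay with testis microscopy, since males can lose many sperm and still breed normally. Making sperm takes about ten days at 25°C and begins in larvae, so expose throughout development, or for at least ten days in adults.

Use at least five independent vials per dose and solvent control, treating the vial as your replicate, like a Daphnia beaker. Collect virgin males, match their ages and score blind. Record eclosion dates, because developmental delay can masquerade as a testis defect.

For fertility, cross 20 males per group singly to three untreated virgins on clean food, replacing the females every two days for three rounds. Count adult offspring, and check mating and egg hatch in a subset.

For microscopy, dissect another 15 to 20 males in PBS after three to five days without females. Check seminal vesicle size and sperm motility, then gently squash testes under phase contrast. Round spermatids should each have one pale nucleus and one similarly sized dark mitochondrial body. Fix other testes in 4% formaldehyde for 20 minutes, stain with DAPI and phalloidin, and score scattered nuclei and disorganized actin cones, the structures that separate the sperm. Separation can fail despite tidy cones, so if you need to claim that this step is unaffected, compare mature bundles from top-dose and control males by electron microscopy.

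If you need direct sperm counts, a protamine-GFP stock makes the heads easy to see. Practise dissecting on spare males first, as rough handling also scatters bundles.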